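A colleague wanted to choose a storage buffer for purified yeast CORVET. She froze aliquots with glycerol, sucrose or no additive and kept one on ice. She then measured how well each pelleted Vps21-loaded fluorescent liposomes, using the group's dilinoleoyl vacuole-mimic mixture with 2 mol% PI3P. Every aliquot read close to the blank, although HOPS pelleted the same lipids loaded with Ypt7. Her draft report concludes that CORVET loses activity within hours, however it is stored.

The conclusion does not follow, because fully active CORVET could give the same readings. Efficient tethering takes roughly five times the PI3P she used. The HOPS control validates the spin and the readout, but HOPS is tolerant of lipid composition and cannot vouch for these membranes.

She should raise long-chain PI3P to 10 mol% and lower dilinoleoyl PC to 37.6. The remainder, in mol%, should be dilinoleoyl PE (18), PS (4.4) and PA (2), plus soy PI (18), ergosterol (8), diacylglycerol (1) and fluorescent PE (1). A stripped-down PC/PE mixture is tempting for routine quality control, but it fails even at this PI3P level, as does a palmitoyl-oleoyl version.

Fresh complex should be tested first, scoring 1 − (supernatant fluorescence / pre-spin fluorescence) against buffer-only and Rab-free tubes. Storage buffers can be compared once that gives a clear signal. The exact PI3P requirement is only coarsely known, so a short titration to at least 10 mol%, balanced with PC, would confirm it for her conditions.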